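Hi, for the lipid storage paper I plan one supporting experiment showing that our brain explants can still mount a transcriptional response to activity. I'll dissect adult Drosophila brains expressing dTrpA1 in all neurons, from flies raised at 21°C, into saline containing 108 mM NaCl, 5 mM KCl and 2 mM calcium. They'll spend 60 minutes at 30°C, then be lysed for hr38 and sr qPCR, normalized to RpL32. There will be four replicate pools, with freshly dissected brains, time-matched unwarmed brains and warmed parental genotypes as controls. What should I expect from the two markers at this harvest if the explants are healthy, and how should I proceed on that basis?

I expect dTrpA1 to be largely closed at 21°C and strongly active at 30°C. Because the channel is in the neurons themselves, losing sensory input at dissection should not prevent stimulation, and 2 mM calcium supports both influx and transmission. Both hr38 and sr are immediate early genes in fly neurons, with transcripts accumulating over tens of minutes.

Could healthy brains still give a flat result? The most plausible route is a mistimed harvest, with one transcript already gone or not yet risen. As I recall their kinetics, though, both are elevated at around an hour, and here stimulation continues until lysis. Neither needs to be at its peak for this claim. Rundown in saline is also unlikely over an hour, assuming the listed salts are shorthand for the usual buffered adult saline with magnesium and sugars, which they match.

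A misleading positive could come from dissection injury or from heat alone. The fresh and time-matched unwarmed brains reveal the first, including any raised baseline that compresses the fold change, and the warmed parental genotypes reveal the second. RpL32 is abundant and stable enough that an hour of activity is unlikely to shift it appreciably. Four independent pools should resolve a robust induction, which is all this supporting experiment needs.

In healthy explants I therefore expect both hr38 and sr to be clearly higher in warmed dTrpA1 brains than in the unwarmed and parental controls, probably with the larger rise in hr38, although I would not require a particular fold change. The controls may sit somewhat above fresh brains. I see little risk of this harvest giving a misleading answer, and would go ahead with both markers at 60 minutes as planned.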